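A natural-products chemist would reasonably assume that an NMR test which separates two isomers in one family of molecules will separate them in the next. Yet a signal splitting that distinguishes neolignan isomers in chloroform is practically identical for certain stilbene dimers in the solvent DMSO, probably because bond rotation averages it.

Lipid analysts meet a similar surprise. Among one group of microbial lipids, an internal bridge brings a molecule off a reversed-phase column earlier. In a branched relative it brings the molecule off slightly later, and nobody knows why. What unites these cases is a rule trusted beyond the family that supplied it.

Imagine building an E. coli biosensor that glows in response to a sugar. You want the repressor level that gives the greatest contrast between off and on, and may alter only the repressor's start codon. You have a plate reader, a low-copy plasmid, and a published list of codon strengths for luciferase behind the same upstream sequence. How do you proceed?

That list is also one family's experience, and using it would paint the repressor in luciferase's likeness. Codons listed far apart could prove indistinguishable, like the isomers, or trade places, like the lipids. You might miss the useful range and abandon a workable sensor. The chemists can at least turn to reference data for their new compounds, but your repressor has none.

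A start codon can be several times stronger or weaker on a different gene, even with the upstream DNA unchanged, and even the familiar GTG can shift about twofold. Messenger RNA folding and neighbouring starts are the likely reasons. So order primers with all three bases of the repressor's start randomized. Grow about 100 colonies with and without sugar, beside the original sensor, and rank them by contrast. Sequence the leaders, however odd their codons, then build them afresh and test them again.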